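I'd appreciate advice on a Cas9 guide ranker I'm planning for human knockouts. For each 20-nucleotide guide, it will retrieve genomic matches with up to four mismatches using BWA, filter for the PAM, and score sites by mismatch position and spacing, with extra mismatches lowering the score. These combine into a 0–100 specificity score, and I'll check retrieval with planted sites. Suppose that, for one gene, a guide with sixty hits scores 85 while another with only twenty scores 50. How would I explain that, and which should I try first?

A hit count treats all sites equally, whereas the score weights them by their likelihood of being cut. Sites with three or four mismatches, especially near the PAM, contribute very little, while one nearly perfect match can outweigh dozens of them. For illustration, if the score is 100/(1 + S), where S sums the off-target weights and a perfect match weighs 1, then 85 implies S of about 0.18 and 50 implies S of 1. The twenty hits would carry nearly six times the predicted burden of the sixty.

If the higher-scoring guide nevertheless proved less specific, despite every planted site being recovered, the cause could be sites the search was never meant to find. Matches with five or more mismatches are numerous, but most are essentially uncut, and both guides have such a tail. To reverse this ranking, the first guide's tail would have to exceed the second's by more than four times its entire counted burden. That could be engineered by summing many tiny model weights, but it is unlikely to reflect real cleavage. The cutoff matters more for near ties.

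Another route would be BWA dropping real hits through seed mismatch limits or reporting caps. Planted sites test this directly, provided they include four-mismatch, seed-mismatched and multicopy cases on both strands. Once those are recovered, a missed dangerous site within the search limit is unlikely.

The scores are therefore consistent: the first guide has many weak matches, while the second probably has one or a few close ones. Listing its highest-weighted sites should reveal them, possibly in a paralogue or pseudogene. The guide scoring 85 should be tried first, assuming both target a suitable shared coding exon. Its editing efficiency still needs measuring, since the score predicts only specificity.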